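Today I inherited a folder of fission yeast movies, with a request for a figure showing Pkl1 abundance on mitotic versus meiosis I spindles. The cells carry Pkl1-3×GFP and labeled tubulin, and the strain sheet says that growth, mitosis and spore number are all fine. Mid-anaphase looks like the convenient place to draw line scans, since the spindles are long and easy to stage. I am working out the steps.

I can't extend that strain sheet to meiosis I, where I should expect partial loss of Pkl1 function. This fusion can look flawless in rich medium yet produce anaphase protrusions in virtually all zygotes, after an overlong metaphase with an undersized spindle. Anaphase scans would describe a defective spindle.

I'll compare tagged with untagged cells in rich-medium mitosis, mating-pad mitosis and meiosis I, checking each phase's dynamics and counting protrusions directly. If assembly matches, I'll scan sum projections one minute before the plateau and divide integrated GFP by tubulin, both background-subtracted.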